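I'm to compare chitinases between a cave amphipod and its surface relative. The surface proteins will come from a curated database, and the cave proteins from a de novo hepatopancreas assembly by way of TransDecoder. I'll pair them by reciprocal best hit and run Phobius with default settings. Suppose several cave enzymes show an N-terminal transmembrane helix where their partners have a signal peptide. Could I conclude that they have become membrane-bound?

The two sets get their starting positions in different ways, and the property I'm comparing is judged relative to the start. If one method sometimes begins too early, equivalent features will land at different positions and may receive different names. A processing difference then passes for biology.

Only my cave sequences depend on an unreviewed TransDecoder choice. Residues added ahead of the true start would move a signal peptide inward, where Phobius can call it a helix. That is exactly the supposed result, so I could be proposing an evolutionary change in enzymes that are still secreted.

Before interpreting it, I'll take each discordant cave protein, even if labelled complete, and locate the methionine closest to the helix on the upstream side. I'll drop the preceding residues, note the change and rerun Phobius. If a signal peptide appears, the surface partner begins at about the same place, and the removed piece isn't conserved, I'll record a corrected start and no evidence of anchoring. With no suitable methionine, the case stays unresolved. Only helices that survive the second run, or whose upstream sequence looks real, will go forward as possible anchors.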